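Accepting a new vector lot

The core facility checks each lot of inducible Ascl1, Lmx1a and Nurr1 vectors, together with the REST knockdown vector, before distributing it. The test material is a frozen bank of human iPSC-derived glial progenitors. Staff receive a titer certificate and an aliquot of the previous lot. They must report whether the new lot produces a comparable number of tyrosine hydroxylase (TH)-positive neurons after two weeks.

Run this assay in B27/Neurobasal without CHIR99021, SMAD inhibitors (SB431542, LDN193189, Noggin) or valproate. Conventional NDiff227 with those additives leaves about a tenth of the TH efficiency, so even good vectors can appear nearly inactive.

1. Transduce sister wells with each lot, so that both meet the same cells.
2. Begin 2 µg/mL doxycycline in glial medium the next day. Continue it to keep the factors expressed.
3. Change to B27/Neurobasal on day 3, because merely removing the additives leaves an unfavorable base. Supply GDNF (2 ng/mL), NT-3 (10 ng/mL), LM22A-4 (2 µM) and dibutyryl-cAMP (0.5 mM) for trophic support.
4. Score TH per well and among TAU-positive cells on day 14, since TAU alone misses poor dopaminergic conversion.
5. Include DDC to support identity, and Ki67 and GFAP to track the expected dividing glia.

This medium choice rests on limited replication. Qualify each new bank across independent batches, testing bases with all additives, without CHIR99021 and with none. Fibroblast assays need their own medium, as those cells benefit from CHIR99021.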